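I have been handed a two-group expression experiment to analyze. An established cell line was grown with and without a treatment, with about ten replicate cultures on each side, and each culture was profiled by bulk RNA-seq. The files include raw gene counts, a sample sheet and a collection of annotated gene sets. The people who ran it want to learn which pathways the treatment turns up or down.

With this many replicates, my habit would be gene-set enrichment analysis (GSEA) with phenotype permutation. However, cultures of one line can be extremely similar. A gene with mean μ and dispersion α has variance μ + αμ², so for a fixed fold change its signal-to-noise ratio (SNR) grows until μ is well past 1/α. When α is small, a handful of abundant, changed genes can dominate a set. Mixing the labels removes their extreme scores from the null, and sets with no excess of changed genes come out significant.

1. I will estimate dispersions from the raw counts with edgeR. At 0.01 or below I should expect many false sets, and near 0.3 hardly any. Cell lines often fall between, so each dataset needs checking.

2. I will apply median-of-ratios normalization and calculate SNR = (μ1 − μ2)/(σ1 + σ2) from each group's mean and standard deviation. After sorting genes by mean count, I will draw one SNR boxplot for every 1,000. This plot matters most, because it settles intermediate dispersions. Widening below a few tens of reads is normal, while steady widening across the range signals bias.

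3. If I see bias, I will supply all expressed genes, ranked by signed SNR, to preranked GSEA with gene-set permutation. I will select the classic, unweighted statistic, which uses only ranks and so keeps extreme scores from taking over.

4. If the spread is flat and most dispersions exceed 0.1, I will keep phenotype permutation.

5. Either way, I will inspect each significant set's leading edge for reliance on a few high-count genes. I will also run random sets of matching sizes, almost none of which should reach a false discovery rate below 0.05.

Which method controls errors better overall is unsettled. Real genes are correlated, which exaggerates significance under gene-set permutation, and random sets cannot expose that. I will therefore test the key findings again with camera, a competitive test that accounts for correlation.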